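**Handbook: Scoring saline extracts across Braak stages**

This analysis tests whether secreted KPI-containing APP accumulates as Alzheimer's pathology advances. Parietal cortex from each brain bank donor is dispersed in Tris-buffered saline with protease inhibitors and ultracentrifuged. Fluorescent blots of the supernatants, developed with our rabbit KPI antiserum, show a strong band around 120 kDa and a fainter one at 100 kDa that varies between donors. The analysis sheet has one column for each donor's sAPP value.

The faint 100 kDa band looks like sAPPβ, but anti-KPI can reveal a species there that neither cleavage-specific antibody detects. It might be APLP2 or immature APP. Evidence is sparse, so test this fraction yourself.

1. Resolve spare supernatant on a 7.5% gel, and overlay anti-KPI with mouse cleavage-specific anti-sAPPα. Give rabbit anti-sAPPβ its own lanes to avoid confusing the rabbit signals.
2. Match KPI to the upper sAPPα band. The lower one represents APP695 and cannot validate a KPI signal.
3. Measure only the matched band, using identical boxes that stop at the trough between bands. Subtract band-free background and normalise for loading.
4. Give the 100 kDa band a separate "unidentified" column, because its variation could imitate a stage effect. Settle the rule for merged bands before unblinding.
5. Probe for APP's intracellular C-terminus, since saline extraction favours secreted forms without guaranteeing purity. Until full-length APP is excluded, call the value pooled APP-KPI.
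6. Confirm any rise with a cleavage-specific antibody, because anti-KPI cannot demonstrate cleavage.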